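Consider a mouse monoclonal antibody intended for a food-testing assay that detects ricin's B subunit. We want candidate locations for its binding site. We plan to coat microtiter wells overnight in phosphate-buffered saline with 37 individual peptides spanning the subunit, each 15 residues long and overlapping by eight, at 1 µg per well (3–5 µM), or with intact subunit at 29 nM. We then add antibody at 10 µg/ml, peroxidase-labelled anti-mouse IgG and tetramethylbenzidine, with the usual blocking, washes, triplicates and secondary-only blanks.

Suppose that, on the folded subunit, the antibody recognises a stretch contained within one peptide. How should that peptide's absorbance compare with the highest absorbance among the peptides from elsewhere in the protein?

My first thought is that the peptide containing the site should give the strongest signal. But absorbance reports how much antibody survives washing, so I need to ask whether these wells preserve the selectivity it shows on the folded protein.

I am offering over a hundred times more peptide than intact subunit in molar terms. Only some will stick, but a peptide that coats well can present copies close enough for both antibody arms to bind. The antibody is also abundant, at about 67 nM. A weak, roughly micromolar interaction could then retain enough IgG to give strong colour, while a genuine interaction cannot read higher once the signal saturates. Even a hundredfold affinity difference could shrink to little difference in absorbance.

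Are there plausible weak partners? The B subunit is built from related repeats, so partial versions of a site can recur. Cutting it into peptides also exposes hydrophobic and aromatic residues that are normally buried, and those peptides tend to coat best. Since I am comparing against the highest of more than thirty others, it takes only one. Secondary-only blanks would miss this, because the binding comes from the primary antibody.

Meanwhile, the correct peptide may be handicapped. It has lost the fold that held its residues in position, and it may wash off or adsorb through the very side chains the antibody needs. For a passively coated 15-mer, those losses can be large. A good signal from intact subunit would not exclude them.

So I would not count on the correct peptide standing clearly above the rest. It may well be positive, but a peptide from elsewhere could match or exceed it, and the actual order needs testing. I would titrate the antibody down, include an isotype-matched control, and capture biotinylated peptides on streptavidin to even out presentation. I would favour a candidate only if its soluble form competes with folded subunit for the antibody.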